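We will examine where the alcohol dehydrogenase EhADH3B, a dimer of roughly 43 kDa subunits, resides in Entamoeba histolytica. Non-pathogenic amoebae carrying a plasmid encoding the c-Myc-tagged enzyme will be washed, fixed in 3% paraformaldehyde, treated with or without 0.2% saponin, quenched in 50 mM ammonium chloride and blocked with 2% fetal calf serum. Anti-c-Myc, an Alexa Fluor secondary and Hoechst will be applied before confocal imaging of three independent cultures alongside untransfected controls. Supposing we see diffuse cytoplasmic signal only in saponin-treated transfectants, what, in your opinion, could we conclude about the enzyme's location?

Signal confined to permeabilized transfectants indicates that the antibody recognizes the tagged enzyme and must cross the plasma membrane to reach it. If a cytosolic assignment nevertheless proved wrong, the fault would lie in something that untransfected and unpermeabilized cells cannot reveal.

The first candidate is the construct, since no control shows the native protein. The tag could mask a terminal targeting signal, or overexpression could saturate a binding site and leave excess enzyme in the cytosol. To overturn the conclusion, however, most native enzyme would have to reside elsewhere, with the tagged version showing no visible enrichment there. The c-Myc epitope adds only about 1.2 kDa to a 43 kDa subunit, this type of dehydrogenase is ordinarily soluble, and nothing given suggests a targeting sequence. Wholesale mislocalization is therefore unlikely, although bright cytosolic staining could conceal a minor membrane-associated pool.

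The second candidate is antibody access. Saponin permeabilizes cholesterol-rich membranes well but can leave the nuclear envelope closed to antibodies. Hoechst enters regardless, so a nucleus could stain for DNA while hiding tagged enzyme. Yet a dimer of roughly 86 kDa is too large to diffuse readily through nuclear pores, and there is no particular reason to expect active import. A large hidden nuclear pool is also unlikely, and this limitation would matter mainly for a claim of strict nuclear exclusion.

The supported conclusion is that tagged EhADH3B is intracellular and predominantly cytosolic in these amoebae, with no detectable surface exposure or concentration in vesicles. The native enzyme most likely shares that location. Small pools elsewhere remain possible, but the experiment supports this reading as planned.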